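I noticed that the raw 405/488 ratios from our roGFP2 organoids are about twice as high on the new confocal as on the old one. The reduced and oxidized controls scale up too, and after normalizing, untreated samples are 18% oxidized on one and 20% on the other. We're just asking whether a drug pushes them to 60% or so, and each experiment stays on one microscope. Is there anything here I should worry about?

No, this is what you'd expect. Raw ratios depend on laser powers and detector settings, so a twofold difference between microscopes is ordinary. Your controls scale with the samples, and 18% versus 20% is good agreement, especially when you're looking for a rise to 60%.

Carry on as planned, keeping the settings fixed within each experiment and including reduced and oxidized controls each time. On the new confocal, just check that the brightest controls don't saturate either channel, then compare normalized values when you combine experiments.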